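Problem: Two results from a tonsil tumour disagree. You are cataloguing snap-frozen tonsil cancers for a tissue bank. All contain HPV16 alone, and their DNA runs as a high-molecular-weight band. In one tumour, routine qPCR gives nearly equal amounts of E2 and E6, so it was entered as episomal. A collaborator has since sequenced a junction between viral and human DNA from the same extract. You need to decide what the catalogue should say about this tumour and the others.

Likely cause: The virus broke outside your E2 amplicon. A 100-base product reports on little more than one percent of the viral genome. If the circle opens in E1, L2 or even elsewhere in E2, that product can amplify normally. Check where the sequenced junction lies.

Remedy: Record the junction, change all the episomal entries to "no E2 disruption detected", and retest with nearly continuous coverage.

1. Confirm that each extract is intact and holds a single genotype. Do not substitute paraffin blocks.
2. Span E1, E2, E4/E5, L2 and L1 with five amplicons of about 1–2 kb, minimizing gaps. Use type-specific primers and hydrolysis probes. Include both late genes, since adding another short early target leaves most of the region unwatched.
3. Make the E6/E7 reference about as long as the others, so that shearing affects all six alike.
4. Amplify each target in its own reaction with a longer extension, and establish efficiency and copy number from its own dilution series.
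5. Divide each of the five counts by the reference count and keep the smallest ratio. Read less than 0.1 as integrated, 0.1–0.9 as mixed and more than 0.9 as presumed episomal.
6. Test those boundaries locally, because they are provisional values for cervical DNA. Process intact controls repeatedly alongside the tumours, and reduce the 0.9 boundary if they dip under it.
7. Estimate load as twice the E6/E7 count divided by a single-copy human gene count. Beyond a few dozen copies per cell, mark negatives as uncertain, since episomes can swamp the loss.
8. Compare depleted regions with sequenced breakpoints in several tumours. If ligation-mediated PCR finds nothing, try again with fresh DNA and a different restriction enzyme.

If the disagreement persists, consider full-length tandem integrants, which preserve every target. The reverse disagreement can arise from an episome carrying a deletion.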